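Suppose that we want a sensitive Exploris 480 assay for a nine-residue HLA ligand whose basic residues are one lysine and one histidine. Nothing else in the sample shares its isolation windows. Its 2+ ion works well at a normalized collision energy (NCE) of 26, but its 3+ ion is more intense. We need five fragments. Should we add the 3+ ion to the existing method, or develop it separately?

Co-isolation is the usual concern with a new precursor, but these windows are clear. What matters is that one candidate would inherit a setting that suits another. Whichever lies further from its own best conditions then looks worse than it is. Stem-cell-derived lung cells, for instance, lose identity markers when grown with the support cells that primary lung cells need, and so seem poorer copies than they are.

Here the newcomer is the 3+ ion. It has a proton that no basic side chain holds, which probably makes its backbone break easily. At 26 it may lose its long fragments and be wrongly rejected.

Develop it separately. When charge exceeds the count of arginines, lysines and histidines, the best energy can lie in the mid-teens, even when five fragments are required. That is ten units below the 2+ setting, though the gap varies. Infuse the synthetic peptide, sweep NCE from 4 to 42 in steps of 2, and maximize the fifth strongest fragment among those at least three residues long.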